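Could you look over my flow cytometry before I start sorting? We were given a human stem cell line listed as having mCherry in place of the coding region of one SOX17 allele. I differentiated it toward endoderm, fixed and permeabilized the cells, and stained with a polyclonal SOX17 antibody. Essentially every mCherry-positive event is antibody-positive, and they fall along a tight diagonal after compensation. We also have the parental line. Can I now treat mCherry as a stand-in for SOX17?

Not yet. If the edit left SOX17 codons in frame with mCherry, your antibody could bind the reporter and produce that diagonal regardless of fidelity. Cytometry hides location, so image both lines after differentiation. SOX17 should be nuclear, and cytoplasmic staining that follows mCherry is suspicious. Sequence and translate the insertion junction, comparing any leftover residues with the immunogen. If there is a fusion, express it in SOX17-negative cells and stain them. If they stain, set the diagonal aside and repeat the cytometry with an antibody against a region the fusion lacks.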